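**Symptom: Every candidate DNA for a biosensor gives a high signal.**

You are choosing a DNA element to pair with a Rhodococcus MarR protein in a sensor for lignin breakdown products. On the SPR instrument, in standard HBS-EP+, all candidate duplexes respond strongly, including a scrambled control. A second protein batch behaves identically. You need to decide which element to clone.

**Check first:** Look for cysteine in the protein sequence. One per monomer is enough for disulfides to connect dimers, and HBS-EP+ has nothing to keep them reduced. The added mass can bury differences between duplexes. Dilution, extra salt and competitor leave those bonds intact, so postpone them.

**Action:** If cysteine is present, pre-reduce an aliquot and rerun the panel with fresh 1 mM DTT in both sample and running buffers. Hold everything else fixed. Do not count on TCEP left over from purification.

**Interpretation:** If only a few duplexes still bind, oxidation was probably concealing specificity. Choose among those, and include DTT from the outset in future panels. If nothing changes, or the protein lacks cysteine, investigate electrostatic binding, aggregation and sticking to the chip.

**Confirmation:** This explanation rests on a single repressor, and how often it applies is unknown. Run reduced, untreated and peroxide-treated samples on nonreducing SDS-PAGE, looking for larger species that reduction removes. Compare binding in both states too, since oxidation makes some MarR proteins release DNA.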